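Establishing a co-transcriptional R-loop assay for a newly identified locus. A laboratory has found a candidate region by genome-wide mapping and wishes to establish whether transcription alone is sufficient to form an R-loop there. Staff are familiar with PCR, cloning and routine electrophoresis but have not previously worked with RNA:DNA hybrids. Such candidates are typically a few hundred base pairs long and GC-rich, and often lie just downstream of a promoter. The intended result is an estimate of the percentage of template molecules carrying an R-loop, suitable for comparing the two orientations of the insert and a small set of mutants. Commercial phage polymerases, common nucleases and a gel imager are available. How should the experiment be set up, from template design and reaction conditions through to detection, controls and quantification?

Use a gel shift assay, transcribing a fluorescently end-labelled template and measuring the slower material that survives RNase A, with RNase H to check its identity. Labelling the DNA makes signal proportional to template number.

Clone the region in both orientations behind a T7 promoter, keeping the flanks identical for all mutants. Amplify with one Cy5 primer, leaving about 100 bp on either side, and purify a single product. Adding 1 M betaine helps GC-rich PCR. Expect more R-loop when the RNA is G-rich, and include a known former, such as mouse Airn, as a positive control.

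Start with 20 µl containing 10 to 20 nM template, 40 mM Tris pH 8, 6 mM MgCl2, 25 mM KCl, 2 mM spermidine, 10 mM DTT, 0.5 mM each NTP and 20 units of polymerase. After 30 minutes at 37°C, add NaCl to 300 mM and RNase A to about 5 µg/ml for another 30 minutes. The salt matters because RNase A otherwise attacks hybrids too. Treat with proteinase K, purify, and split into RNase H buffer with or without 5 units of enzyme for 30 minutes at 37°C. Never heat the samples.

Run a cool, native 5% polyacrylamide gel in TBE, omitting loading dyes that fluoresce alongside Cy5. Include an untranscribed lane and one where purified transcript was added to template without polymerase, which tests whether formation is co-transcriptional. Check RNA yields from aliquots taken before RNase A.

From unsaturated, background-subtracted images, divide shifted signal by total signal in the lane without RNase H. Use three independent reactions, with a time course first so that comparisons are made below the plateau.

RNase H should clear the shift, but don't automatically subtract what survives, since a G-quadruplex in the displaced strand may make an R-loop partly resistant. This varies with template and enzyme, so check with a digestion time course. Count a surviving band if it is absent when 1 mM ITP plus 4 mM GMP replaces GTP, weakening the hybrid, and runs above a quadruplex-only marker (template slowly cooled from 95°C in 100 mM KCl and 40% PEG-200).

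If nothing shifts but the positive control works, try supercoiled plasmid, which favours R-loops, on agarose stained after running. An S9.6 antibody supershift provides further confirmation, while non-denaturing bisulfite sequencing is the better choice for mapping the loop.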